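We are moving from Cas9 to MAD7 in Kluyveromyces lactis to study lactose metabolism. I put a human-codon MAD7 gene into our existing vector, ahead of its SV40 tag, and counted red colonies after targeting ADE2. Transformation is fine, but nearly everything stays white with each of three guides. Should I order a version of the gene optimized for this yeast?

**Best answer:** Test the nuclear localization signal before recoding. In Komagataella phaffii, SV40 works for Cas9, yet replacing it with the host's Set7 signal can improve MAD7 disruption roughly tenfold. Host codon optimization there can nearly eliminate editing and reduce colony numbers. That evidence is limited and may not transfer to your species. Compare SV40 with a native candidate, each as a single C-terminal copy, preferably on several MAD7 coding sequences because the choices interact. Hold the guide and promoter constant, score 40–70 random colonies per construct, and record transformant yield.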